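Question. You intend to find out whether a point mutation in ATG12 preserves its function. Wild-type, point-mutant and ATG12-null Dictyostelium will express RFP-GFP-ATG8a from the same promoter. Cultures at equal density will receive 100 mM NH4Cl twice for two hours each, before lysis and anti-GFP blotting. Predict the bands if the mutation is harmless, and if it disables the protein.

Model answer. The usual worry is that lysosomes will destroy the product before it can be seen, but the NH4Cl slows digestion enough for it to accumulate.

Less obvious is that the familiar sign of activity depends on how the cell handles the material afterwards. If that handling is optional, the activity can occur without its sign. Mosquito cells, for example, can harbour a virus yet contain none of the small RNAs used to detect it, probably because their silencing machinery does not process it.

Here the familiar sign is free GFP, and the optional handling is a cut between GFP and RFP. Relying on it would understate autophagy in every lane, making harmless and disabling mutations indistinguishable.

Which fragment survives has to be known from experience. With this reporter and treatment, it can be intact RFP-GFP, with no detectable free GFP. I therefore predict bands near 70 kDa (full-length) and 54 kDa (product), and probably none at 27 kDa in either case. After confirming the product with anti-RFP, I would subtract background and calculate product / (product + full-length) from the anti-GFP blot. A harmless mutation should give a value near wild type, and a disabling one a lower value near the null, which may retain a faint product band.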